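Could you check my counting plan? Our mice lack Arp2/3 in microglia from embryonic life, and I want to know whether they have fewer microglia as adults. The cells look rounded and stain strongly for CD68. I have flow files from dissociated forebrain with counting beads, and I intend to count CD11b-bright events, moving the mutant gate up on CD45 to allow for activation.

Count across the whole CD11b range. After developmental Arp2/3 loss, reactive microglia can remain CD45-low while some lose much of their CD11b, so your gate could mistake marker loss for cell loss.

Take live CD45-positive singlets lacking CD3, CD19, Ly6C and Ly6G, and locate CD11b background with a fluorescence-minus-one control. If the CD45-low band holds two populations, report their sum and low/(low + high) per mouse. Move the CD45 boundary only for a shift you actually measure. Evidence for this pattern is limited, so compare your mutant and control plots first.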